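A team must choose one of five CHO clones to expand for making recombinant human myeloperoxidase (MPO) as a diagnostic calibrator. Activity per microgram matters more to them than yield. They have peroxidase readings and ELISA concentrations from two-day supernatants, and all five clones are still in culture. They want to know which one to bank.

**1. Why not simply bank the clone with the highest activity-to-ELISA ratio?**

Hydrogen peroxide arising in culture irreversibly inactivates MPO, unequally across clones, while ELISA still counts it. Rankings can reverse.

**2. What should come before choosing?**

Repeat the cultures, shielded from light, with catalase-containing complete medium renewed daily. Titrate from about 0.5 µM until every clone's ratio plateaus. Add 50 nM at harvest. Existing supernatants cannot be repaired.

**3. How is activity then measured?**

Capture MPO on antibody-coated plates and wash before adding TMB substrate, because leftover catalase consumes the assay's peroxide.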